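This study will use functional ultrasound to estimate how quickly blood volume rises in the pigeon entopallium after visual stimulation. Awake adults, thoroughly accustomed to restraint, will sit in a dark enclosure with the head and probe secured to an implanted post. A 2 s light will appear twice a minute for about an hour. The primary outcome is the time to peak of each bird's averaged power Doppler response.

Passive viewing invites dozing, which would dilute the average, while excluding drowsy trials could leave too few. Subject to ethical approval, water will therefore be withheld overnight and returned after recording. Every light will include 1 s of unconditional access to about 0.2 ml. Rigid fixation should make drinking motion negligible, which we will verify from frame displacement. To manage reward-related activity, we will record jaw movements and restrict analysis to the entopallium, reporting responses as light plus water. Because the benefit is unquantified, we will check whether responses weaken when drinking lapses.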